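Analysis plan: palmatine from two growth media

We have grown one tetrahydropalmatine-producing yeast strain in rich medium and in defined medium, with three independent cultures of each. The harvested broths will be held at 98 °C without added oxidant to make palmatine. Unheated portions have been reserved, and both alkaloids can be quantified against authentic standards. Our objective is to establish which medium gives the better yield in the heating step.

The primary outcome will be net molar yield once palmatine has plateaued. Substrate depletion will not define the endpoint, because it long precedes the end of product formation. A four-hour reading could capture only about a quarter of the palmatine available at 36 hours.

1. We will assay each unheated broth for substrate, S0, and palmatine, P0, and extend the molar calibration to their sum.

2. Replicate capped tubes with matching air headspace will be withdrawn after 4, 12, 24, 36 and 48 hours to obtain substrate, S, and palmatine, P.

3. Yield will be (P − P0)/S0, so neither medium receives credit for palmatine formed during growth. Consumption, 1 − S/S0, will be reported separately.

4. The gap between consumption and yield will be labeled potentially recoverable until palmatine stops rising.

5. We will accept a plateau when readings twelve hours apart agree within replicate error. Otherwise, heating will continue, since 36 hours is not an established optimum.

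Each medium needs its own curve, because net yields vary from roughly a third to 80% for reasons that remain untested.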